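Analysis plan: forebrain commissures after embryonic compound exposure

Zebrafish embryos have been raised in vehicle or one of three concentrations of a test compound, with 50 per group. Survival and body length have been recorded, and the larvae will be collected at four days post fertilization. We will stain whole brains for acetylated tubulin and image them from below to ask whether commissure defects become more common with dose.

The eyes and jaw obstruct this view, so brains must be isolated. Hand dissection after paraformaldehyde, at roughly five minutes each, would take about two working days. We will instead fix in trichloroacetic acid (TCA), which allows collagenase to release brains in bulk.

Anesthetized larvae will be fixed overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, PBS, with 1% Triton X-100). After washing, they will be rocked in 1 mg/mL collagenase in PBS until they begin to separate, for 20 minutes at most. We will wash in PBST, swirl gently in a dish, and collect the freed brains for staining.

Because recovery has not been quantified for this method, spare larvae will first be digested for 10, 15 and 20 minutes at room temperature. We will choose the time yielding the most intact brains with continuous stained commissures in untreated fish.

For each dose, we will report intact brains per starting larva and defective brains per brain scored. Scoring will use fluorescence only, since TCA obscures bright-field anatomy.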